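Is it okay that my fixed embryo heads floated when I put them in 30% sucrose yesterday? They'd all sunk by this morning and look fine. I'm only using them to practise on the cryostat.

Yes, that's exactly what should happen. Fixed tissue is less dense than 30% sucrose, so it floats at first and sinks as the sucrose soaks in. Sinking is the usual sign that the heads are cryoprotected and ready to embed.

Blot off the excess sucrose and let them sit in OCT for 15 to 30 minutes, which helps stop the tissue separating from the block. Move them to fresh OCT in a mould, orient them, clear any bubbles and freeze on dry ice. Mark which way the nose points first, because OCT turns opaque. If you aren't embedding today, they'll keep in sucrose at 4°C for a few days, and wrapped blocks keep for months at −80°C.

Give the block about 30 minutes in the cryostat, then start at around −20°C and 14 to 20 µm, collecting onto charged slides. If sections shatter, go a couple of degrees warmer, and if they smear or bunch up, go colder. Curling usually means the anti-roll plate needs adjusting, while a scratch in the same place every time calls for a fresh stretch of blade.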